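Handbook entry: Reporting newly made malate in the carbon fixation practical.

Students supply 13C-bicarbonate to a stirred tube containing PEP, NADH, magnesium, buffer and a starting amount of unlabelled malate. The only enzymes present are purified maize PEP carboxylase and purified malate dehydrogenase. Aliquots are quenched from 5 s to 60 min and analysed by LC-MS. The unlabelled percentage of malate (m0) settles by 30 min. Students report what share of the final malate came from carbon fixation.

Read the answer from the plateau. In intact C4 leaves, that reading can overstate photosynthetic malate, probably because other pools take up label over minutes. Reports vary on how much, so leaf workers should compare it with an early regression of malate m0 on aspartate m0. This tube contains only two purified enzymes and one route to labelled malate, so there is no slow side pool to exclude.

1. Correct the spectra for natural isotope abundance, because some of the starting malate already contains 13C.
2. Confirm that m0 agrees between the 30 and 60 min aliquots, so that you know you are describing the final mixture.
3. Average those late values within each tube and calculate 100 − m0. All the added label arrived through the reaction being studied.
4. Divide by the fractional 13C enrichment of the bicarbonate in the tube, because fixing unlabelled bicarbonate also makes new malate.
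5. Report the mean and spread across independent tubes, since aliquots from a single tube do not capture variation in setting up the reaction.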